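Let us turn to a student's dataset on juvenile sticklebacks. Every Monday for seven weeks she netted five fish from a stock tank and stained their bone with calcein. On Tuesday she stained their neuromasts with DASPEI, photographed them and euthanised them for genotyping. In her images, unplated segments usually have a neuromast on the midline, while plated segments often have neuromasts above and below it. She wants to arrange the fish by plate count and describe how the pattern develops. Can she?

Yes, she can. Trouble is reported when the same stickleback receives DASPEI repeatedly, because labelling becomes unreliable and missed neuromasts can pass for development. Results are mixed between labs, so if you ever restain fish, check them against stage-matched siblings stained for the first time. Her fish, however, were euthanised after one session, so every image shows a first exposure. She should go ahead, order them by plate count and tabulate plate presence against neuromast position. That gives her a developmental sequence inferred across fish, though it does not establish cause.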